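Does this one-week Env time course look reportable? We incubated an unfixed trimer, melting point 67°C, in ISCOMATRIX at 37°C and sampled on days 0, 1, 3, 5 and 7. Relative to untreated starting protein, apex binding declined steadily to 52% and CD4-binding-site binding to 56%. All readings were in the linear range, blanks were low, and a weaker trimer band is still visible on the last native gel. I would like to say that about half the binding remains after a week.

Yes, report it that way. The case that calls for sampling within hours is unfixed Env in carbomer-lecithin, which can wipe out both signals within three days at 37°C even when the trimer is thermostable. You used ISCOMATRIX, a saponin complex, in which a gradual fall to roughly half over a week is expected. Your schedule captures that decline, and the gel agrees. Plot each antibody as 100 × response / untreated starting response, show the gel beside the curves, and state the adjuvant dose and temperature.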